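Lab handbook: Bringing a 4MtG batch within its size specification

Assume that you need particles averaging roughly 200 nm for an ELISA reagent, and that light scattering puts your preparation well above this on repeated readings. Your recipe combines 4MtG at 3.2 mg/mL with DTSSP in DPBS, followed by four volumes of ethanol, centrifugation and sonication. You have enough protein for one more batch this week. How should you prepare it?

The usual response is to add more DTSSP up front, but raising the dose during desolvation enlarges 4MtG particles.

1. Add the ethanol without DTSSP, because the particles form smaller that way.
2. Pellet and sonicate into DPBS to remove the ethanol before fixation.
3. Stir with 5 mM DTSSP for one hour at 4 °C to fix the formed particles.
4. Quench with 30 mM Tris-HCl, pH 7.4, for 15 minutes to stop the reaction.
5. Pellet, resuspend, and record size and protein recovery so that you can dilute the reagent correctly.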